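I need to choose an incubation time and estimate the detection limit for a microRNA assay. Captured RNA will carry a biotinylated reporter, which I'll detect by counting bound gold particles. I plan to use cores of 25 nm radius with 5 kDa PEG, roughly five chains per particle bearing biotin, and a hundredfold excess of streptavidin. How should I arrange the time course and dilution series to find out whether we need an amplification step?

Change the particle coat before measuring either. With sparse biotin on PEG as long as the surrounding 5 kDa chains, your labels will bind roughly tenfold more slowly than labels with a shorter background, even at that protein excess. Neighbouring chains probably hinder streptavidin from reaching the biotin. Your time course would reflect sluggish labels, and you could end up developing amplification you don't need.

1. Coat the gold with 3 kDa background thiol-PEG and 5 kDa biotin thiol-PEG at a molar ratio of 1575:1. You will still have nominally five biotins per particle.

2. Add the particles slowly to stirred streptavidin at 170 nM, a hundredfold excess, then wash out free protein.

3. If your design fixes both lengths at 5 kDa, load at 1.7 μM instead. That recovers most activity without more aggregation, at ten times the protein cost. If you need biotin-mediated anchoring, give biotin-free particles the same treatment. Equal activity points to adsorbed protein and means changing the coat.

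4. Qualify the labels on a biotin surface at a fixed particle count, well below diffusion-limited capture, subtracting a blocked surface. A size distribution will look the same whether they are active or weak.

5. Check fouling on assay surfaces exposed to your sample matrix, because nonspecific counts affect the detection limit.

6. With qualified labels, follow a low RNA standard and a blank over time. Choose the shortest incubation beyond which their separation improves little.

7. At that time, run replicate blanks and a dilution series spanning the concentrations you need. Estimate the detection limit as three times the blank standard deviation divided by the calibration slope, and confirm it with standards near that level.

If that limit is comfortably below your required concentration, proceed without amplification. Add it only if the qualified labels still fall short.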